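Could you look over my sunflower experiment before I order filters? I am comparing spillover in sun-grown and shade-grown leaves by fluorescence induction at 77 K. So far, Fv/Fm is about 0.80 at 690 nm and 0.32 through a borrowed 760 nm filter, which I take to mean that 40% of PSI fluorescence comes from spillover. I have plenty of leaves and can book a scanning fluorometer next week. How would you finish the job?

Use that booking to measure an Fv/Fm spectrum before buying anything. At 760 nm, roughly a tenth to a fifth of Fm is probably direct PSII emission, whose tail lingers after PSI falls off. That would put your 40% nearer 25–33%.

1. Treat both groups with weak far-red light for thirty minutes, and report the results as State 1 values.

2. Record R = Fv/Fm at 690 nm and at 730–780 nm in 10 nm steps, with a fresh matched disc for each replicate induction. Collect Fm spectra too.

3. Buy the filter that matches the lowest R. Expect about 750 nm, but confirm it in both groups, since few species have been examined.

4. For each group, fit a, b and RI in R = γR690 + (1 − γ)RI, where the PSII share is γ = (a + bλ)/Fm. Try a slightly curved tail as well.

5. Trust only fits that follow the dip, with RI below every R and 0 ≤ γ ≤ R/R690.

6. Compute spillover at your chosen wavelength as (R/R690 − γ)/(1 − γ). Show whether the sun–shade difference survives letting each γ range from 0 to 0.20.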